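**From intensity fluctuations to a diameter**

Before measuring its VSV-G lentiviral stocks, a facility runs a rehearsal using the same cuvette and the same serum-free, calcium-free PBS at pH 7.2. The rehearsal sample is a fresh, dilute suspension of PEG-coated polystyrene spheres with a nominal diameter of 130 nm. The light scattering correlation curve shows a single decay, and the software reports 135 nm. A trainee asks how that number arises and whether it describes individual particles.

Take the reported diameter as the single-particle size. Brownian motion makes the field correlation decay as exp(−Γt), where Γ = Dq² and q is the scattering vector's magnitude. The Stokes-Einstein relation converts diffusion coefficient D into diameter: d = kT/(3πηD), with thermal energy kT and viscosity η.

Thus d describes whatever moves as one unit. For VSV-G vectors with little serum per virion, that unit can be a 400-500 nm cluster, which added serum disperses. These polymer spheres have no viral envelope to cause such sticking, so the ordinary reading of 135 nm stands.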